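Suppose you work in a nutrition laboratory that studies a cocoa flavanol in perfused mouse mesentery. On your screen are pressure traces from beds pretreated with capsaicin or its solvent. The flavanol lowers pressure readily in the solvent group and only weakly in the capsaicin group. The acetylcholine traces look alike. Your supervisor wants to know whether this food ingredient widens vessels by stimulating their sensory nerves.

Traces like these arise from several pathways acting on one pressure reading. Acetylcholine can use nitric oxide, or NO, along with prostanoids and hyperpolarization. Now, capsaicin releases the peptide CGRP, which opens endothelial pannexin-1 channels and can nearly extinguish stimulated NO production within an hour. Prostanoids take over, and acetylcholine looks fine. A flavanol that needs NO would fail, and you would blame the nerves. Waiting is unreliable, since NO synthase expression declines within hours.

We know this from just one laboratory's male rats, so you must check your mice, always with time-matched vehicle controls.

First, and most important, isolate NO. Use companion beds, because potassium stimulates nerves. Perfuse 10 micromolar indomethacin for 15 minutes and leave it in. Contract with 70 millimolar KCl, replacing equimolar sodium, then give 100 nanomolar acetylcholine for one minute. Potassium removes hyperpolarization, but you need indomethacin to remove the masking. Do this before capsaicin and at flavanol dosing time.

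Second, give the NO donor SNAP at 300 nanomolar for two minutes. If it works while acetylcholine falters, the deficit is endothelial. Keep those beds and report it.

Third, test the flavanol on phenylephrine tone, with and without 100 micromolar nitro-L-arginine for at least 45 minutes. Include indomethacin, since prolonged blockade also recruits prostanoids.

Fourth, with both inhibitors present and tone matched, subtract percentage relaxation after capsaicin from that after vehicle. A remaining gap supports nerves. No gap leaves either NO loss or nerves and NO in series.

Fifth, corroborate without capsaicin. Use 300 nanomolar CGRP(8–37), or test seven days after applying 10% phenol to the superior mesenteric artery, with shams. Phenol injures sympathetic fibres too. Confirm that capsaicin dilation disappears while CGRP dilation survives.

Without these controls, tell your supervisor that the response is capsaicin-sensitive and could reflect either nerves or endothelial NO.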